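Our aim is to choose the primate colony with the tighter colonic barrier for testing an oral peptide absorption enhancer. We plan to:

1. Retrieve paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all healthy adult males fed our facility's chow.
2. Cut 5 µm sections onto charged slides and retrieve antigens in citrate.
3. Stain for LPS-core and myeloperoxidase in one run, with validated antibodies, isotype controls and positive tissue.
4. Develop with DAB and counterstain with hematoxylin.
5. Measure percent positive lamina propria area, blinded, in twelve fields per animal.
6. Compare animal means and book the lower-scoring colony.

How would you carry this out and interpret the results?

Let's trace a piece of LPS from the lumen to the slide. It must be made by the resident bacteria, cross the epithelium, escape removal by macrophages, lymph and blood, and still carry an epitope our antibody recognizes. The stained area therefore reflects supply, entry and clearance together, while we only want entry.

Several worries are already covered. Shared chow, sex and health status remove obvious confounders. One staining run with validated antibodies and positive tissue limits technical variation, and isotype controls should reveal endogenous peroxidase or nonspecific staining. However, the same chow does not give two species the same flora or equally efficient macrophages. A leakier colon that clears LPS quickly could score lower than a tight one that retains it. Myeloperoxidase does not settle this, because neutrophil recruitment depends on how strongly each species responds to what enters. In healthy animals, both markers may also sit near background.

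Now we follow the peptide. It meets the epithelium for minutes to hours and crosses through tight junctions or membranes loosened by the enhancer. Bacterial material can instead arrive as large fragments through focal breaches or cellular sampling, then linger inside phagocytes. Even an accurate ranking of LPS entry need not predict peptide permeability, and paraffin sections cannot give us a transport rate.

I would make one change: base the booking on direct permeability measurements in fresh colonic biopsies from both colonies. We would take the same segment, transfer it promptly in oxygenated buffer to Ussing chambers, and measure the flux of a peptide-sized tracer such as 4 kDa dextran alongside electrical resistance. The colony with lower flux in viable tissue would be our choice. I am fairly confident that the staining alone risks selecting the wrong colony, because it describes retained LPS and neutrophil abundance.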